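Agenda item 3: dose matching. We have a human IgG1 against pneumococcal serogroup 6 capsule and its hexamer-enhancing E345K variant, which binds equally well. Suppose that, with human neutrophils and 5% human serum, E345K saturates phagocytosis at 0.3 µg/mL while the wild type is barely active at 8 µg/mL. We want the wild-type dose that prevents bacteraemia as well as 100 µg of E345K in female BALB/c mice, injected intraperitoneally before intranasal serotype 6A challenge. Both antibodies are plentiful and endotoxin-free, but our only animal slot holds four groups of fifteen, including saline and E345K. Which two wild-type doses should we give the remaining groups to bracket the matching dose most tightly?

It is tempting to divide 8 by 0.3, note that the gap is at least 27-fold, and give several milligrams of wild type. That assumes the mouse is limited by the same thing as the dish, so look first at why the variant wins. E345K helps bound antibodies form the hexamers that recruit C1q. With only 5% serum, complement is scarce and phagocytosis depends heavily on that step, which makes the assay especially good at exposing the wild type's weakness.

A mouse has undiluted complement in its blood, and liver and spleen macrophages clear coated bacteria alongside neutrophils. Human IgG1 also engages mouse Fc receptors well, providing a route that needs no hexamers. Mouse complement need not reward the mutation as much as human complement does, either. Together these should shrink the advantage considerably, though probably not erase it, because complement remains important against pneumococci.

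Now consider exposure. A 100 µg injection, spread through a few millilitres of blood and tissue fluid, gives tens of micrograms per millilitre, already above the highest wild-type concentration described. Weak activity at 8 µg/mL therefore does not mean failure at this dose. Binding is equal, and both antibodies should persist through early infection, so neither affinity nor clearance calls for a large correction. My estimate is that matching takes two to four times as much wild type.

Milligram doses would then risk protecting both groups fully, telling us little about where the match lies. Very close doses would also be wasteful, because fifteen mice per group can distinguish only large differences in bacteraemia. Threefold spacing is about as tight as is useful.

Give the two groups 150 µg and 450 µg of wild type. I am fairly confident that the gap in mice will be much smaller than in the dish, but only moderately sure that the match falls inside this particular interval.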